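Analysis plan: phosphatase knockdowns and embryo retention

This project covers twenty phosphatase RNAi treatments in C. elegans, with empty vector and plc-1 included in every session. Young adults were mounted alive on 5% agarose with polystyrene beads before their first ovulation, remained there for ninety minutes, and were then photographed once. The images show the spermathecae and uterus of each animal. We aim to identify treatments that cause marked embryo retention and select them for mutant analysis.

The primary outcome will be the fraction of spermathecae occupied.

This measure can overlook a contractility defect when animals crawl freely until they are killed. Body movement may help empty a weak spermatheca, although that has not been shown directly, and normal counts from such animals need checking by filming under immobilization. Our animals were already immobilized before they first ovulated. Crawling could not have assisted any transit, and any sensitivity to mounting had the opportunity to appear. We will therefore select treatments directly from the photographs.

1. We will code the filenames so that the scorer does not know the treatment.
2. The scorer will mark each spermatheca as empty, occupied, or unreadable, and will record embryo fragments and embryos in the uterus. Animals with no sign of ovulation will be tallied separately, because their empty spermathecae say nothing about exit.
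3. We will accept a session if empty vector animals show low occupancy with embryos delivered to the uterus, and plc-1 animals that ovulated show nearly complete retention. Widespread retention in empty vector animals will prompt us to correct the mounting and repeat the session.
4. We will report occupancy for each treatment. Because two spermathecae from one worm are not independent, testing will use the number of animals with and without an occupied spermatheca.
5. We will compare each treatment with its matched empty vector group using Fisher's exact test, adjusting for the twenty comparisons.
6. Treatments with raised occupancy or embryo fragments will be repeated and, if confirmed, advanced to mutant analysis. The remainder will be set aside.

Hits will be described as increasing occupancy under immobilization, which may reflect either slow or failed exit. Other treatments will be reported as showing no marked retention, with the usual qualification that RNAi may have been incomplete.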